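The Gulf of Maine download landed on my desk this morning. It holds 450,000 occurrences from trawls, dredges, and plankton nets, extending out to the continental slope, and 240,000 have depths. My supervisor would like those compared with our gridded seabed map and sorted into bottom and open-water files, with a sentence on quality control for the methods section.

I'll need two sentences, because there are two checks that mean different things.

The first will count records excluded for lying inside the 500 m contour while listing a greater depth. I anticipate a few per thousand.

The second will count disagreements with individual pixels. Treating all of those as mistakes could cost around 120,000 records, predominantly shelf ones, and leave the bottom file with just a few percent of what remains. A dredge works exactly where that rule draws its line, so failing proves little.

Instead I'll take d as recorded depth minus mapped depth, measuring both downward, with a margin t drawn from the stated accuracy. Rows with |d| ≤ t go in the bottom file, and rows with d < −t go in the open-water file. Those with d > t go in a third file, which I'll map and break down by contributor.

Reports from elsewhere disagree on how large that file gets. Today's task is therefore a random subsample at several margins, so that I can give my supervisor a measured figure.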